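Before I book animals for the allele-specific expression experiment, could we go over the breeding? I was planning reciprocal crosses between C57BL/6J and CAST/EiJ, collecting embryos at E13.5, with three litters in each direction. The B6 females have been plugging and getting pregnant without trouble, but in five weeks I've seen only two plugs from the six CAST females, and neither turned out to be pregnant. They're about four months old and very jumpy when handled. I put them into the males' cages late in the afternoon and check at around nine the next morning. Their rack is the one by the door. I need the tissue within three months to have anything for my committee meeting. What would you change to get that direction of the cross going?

I'd move the CAST females away from the door and stop carrying them to the males each day. Wild-derived mice breed poorly when disturbed. Give them a quiet rack, a shelter and plenty of nesting material, handle them by tunnel, and house them continuously with proven B6 males in pairs or trios.

Order six to ten more females now, ideally six to eight weeks old. Four months isn't too old, but CAST often do better when paired young, and small litters mean you need spares.

Plugs can be lost by nine, so check close to lights-on. However, since you have no pregnancies, I'd favor leaving them alone, weighing twice weekly and staging embryos by limb morphology. A sustained gain of about two grams suggests pregnancy, and ultrasound can help with timing if available. Soiled male bedding for three days before pairing helps bring on estrus.

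If nothing is pregnant after four weeks, have your transgenic core try IVF with CAST oocytes and B6 sperm, followed by embryo transfer. Reserve that slot now, as CAST egg yields can be low. These procedures can disturb imprinting, so treat both directions alike.

Meanwhile, collect the B6-mother litters and ask neighboring labs for frozen reciprocal tissue. Even one CAST-mother litter would give your committee a useful first comparison.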